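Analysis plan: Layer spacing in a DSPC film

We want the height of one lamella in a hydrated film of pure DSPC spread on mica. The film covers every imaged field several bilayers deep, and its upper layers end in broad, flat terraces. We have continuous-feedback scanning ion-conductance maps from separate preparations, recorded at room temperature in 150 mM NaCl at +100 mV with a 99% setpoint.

A hasty result read from one unlevelled profile would count sample tilt as height, and might mistake a double step for a single lamella. Those are the errors this analysis needs to control.

Surface charge would matter if a step joined unlike surfaces, such as lipid and exposed mica. Pipette standoff peaks near zero charge and falls for either sign, so such steps are distorted even after opposite biases are averaged. Here the mica is buried, and both sides of every step are DSPC. The standoffs are equal and cancel, so we will read the heights directly from the existing maps, without charge correction or a second polarity.

1. We will select edges with a broad terrace on each side, excluding debris, adhering vesicles and lines where feedback was lost.
2. We will level each map by fitting a plane to one terrace only. A fit across several terraces would remove part of the steps.
3. We will mask a strip a few pipette radii wide along each edge, where the probe senses both levels and rounds the profile.
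4. We will build a height histogram from the remaining pixels and take the separation between peaks from neighbouring terraces as the step height.
5. We will check whether larger steps are near whole multiples of the smallest recurring step, and divide those by their layer count.
6. We will compare forward and reverse traces, and discard regions where drift or feedback lag makes the plateau heights disagree.
7. We will average within each preparation, then report the mean and spread across preparations, along with the bias, setpoint, salt concentration and scanner's vertical calibration.

The result will be reported as the lamellar repeat, meaning one bilayer together with its interlayer water. We will make no claim about height above the mica, which these maps never reach.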